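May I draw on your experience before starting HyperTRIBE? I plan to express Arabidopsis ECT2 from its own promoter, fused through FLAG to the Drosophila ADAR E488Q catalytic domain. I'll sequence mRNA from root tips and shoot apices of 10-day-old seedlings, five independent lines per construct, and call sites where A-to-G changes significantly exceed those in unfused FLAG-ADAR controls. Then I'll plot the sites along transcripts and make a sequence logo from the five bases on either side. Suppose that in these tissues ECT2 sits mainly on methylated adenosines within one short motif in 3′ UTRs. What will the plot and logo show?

I would expect a broad enrichment towards the 3′ ends of transcripts, but a logo that mainly shows ADAR's preferences, with little sign of ECT2's motif. It should have the obligatory central A, probably with U or A just before it and a tendency towards G just after.

The reason is that you are mapping where the tethered enzyme edits. ECT2 holds the methylated adenosine in its binding pocket, and methylation itself hinders deamination, so that base is a poor substrate. ADAR instead reaches other adenosines with favourable neighbours and local base pairing, which may be tens or hundreds of nucleotides away. That preserves the general 3′ UTR bias, with some spill into coding sequence, but puts the motif at variable distances, mostly outside your eleven-base window.

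Would the unfused control correct this? It removes background editing, but the extra edits caused by tethering still obey the same enzyme's preferences. So use HyperTRIBE to identify target transcripts, and look for the motif in wider windows against matched 3′ UTRs, or with iCLIP.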